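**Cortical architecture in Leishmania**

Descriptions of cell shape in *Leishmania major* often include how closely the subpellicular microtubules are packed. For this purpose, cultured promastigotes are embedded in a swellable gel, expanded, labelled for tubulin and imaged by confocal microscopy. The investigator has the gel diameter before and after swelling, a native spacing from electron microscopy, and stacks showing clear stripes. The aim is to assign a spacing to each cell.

A hasty analysis may report a minor noise peak as the spacing, because it looks only near native spacing multiplied by gel factor. Individual structures need not follow the gel. In *Trypanosoma brucei*, corset microtubules end up about 300 nm apart, apparently sixfold expanded, while gel, cell length and round axonemes all suggest about 4.7-fold. Borrowing that value is also unsafe, since expanded *L. major* corsets have periods of roughly 300–500 nm.

Begin instead with about ten level regions close to the coverslip. Make average projections of the corset layer and compute their Fourier transforms. Look across the stripes at periods from 0.8 to 2 times the gel-based estimate, extending the range if a peak touches its edge. Accept a band when transforming it back restores the stripes and excluding it largely removes them. Build the batch window around the mean period, wide enough for all the regions.

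Give both the gel factor and the apparent local factor, which is measured period over native centre-to-centre spacing. Repeat this calibration whenever the species or protocol changes.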